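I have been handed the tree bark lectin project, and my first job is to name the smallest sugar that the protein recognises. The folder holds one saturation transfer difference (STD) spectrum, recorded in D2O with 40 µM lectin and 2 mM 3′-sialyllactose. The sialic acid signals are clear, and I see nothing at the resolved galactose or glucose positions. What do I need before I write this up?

Writing "sialic acid suffices" could leave my motif one sugar short. Galactose can stay silent, even at linkage proton H3, yet provide roughly a third of the interface, because hydroxyl contacts are not seen directly and other protons overlap. I don't know how common that is, so I will run 2-O-methyl-α-Neu5Ac and 6′-sialyllactose beside the parent under matched conditions. If all three bind, sialic acid suffices. If only the parent does, galactose and its linkage probably matter, and I will report the others as showing no detectable binding at 2 mM.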